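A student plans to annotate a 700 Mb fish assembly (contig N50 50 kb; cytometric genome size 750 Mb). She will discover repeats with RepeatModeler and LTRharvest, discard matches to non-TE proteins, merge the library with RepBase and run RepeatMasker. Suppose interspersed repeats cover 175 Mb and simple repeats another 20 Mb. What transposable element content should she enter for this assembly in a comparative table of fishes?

She should enter 25% of the assembly, which is 175 Mb divided by 700 Mb.

Interspersed repeats are the standard measure of transposable element content, and she has removed library entries matching ordinary host proteins. The 20 Mb of simple repeats are tandem sequences and do not belong in the total. The denominator is the assembly length because that is the sequence she searched.

Could fragmentation make this figure misleading beside those of other fishes? It would have to hide a large amount of TE sequence. Her contig N50 of 50 kb is several times the length of most intact elements, and RepeatMasker still counts partial copies at contig ends. The assembly also covers about 93% of the cytometric genome size. Even if all the missing 50 Mb were TEs, the whole-genome value would be 225/750, or 30%, and if none were, it would be about 23%. That range is small against the roughly tenfold variation in TE percentage among fishes, so 25% is a sound entry.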